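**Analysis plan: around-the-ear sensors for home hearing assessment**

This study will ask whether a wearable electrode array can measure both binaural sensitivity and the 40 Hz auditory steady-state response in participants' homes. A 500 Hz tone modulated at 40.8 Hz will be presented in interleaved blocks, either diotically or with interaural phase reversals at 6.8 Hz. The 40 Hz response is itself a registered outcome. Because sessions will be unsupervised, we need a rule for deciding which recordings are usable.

The obvious rule would be to require equal 40.8 Hz amplitudes in the two block types, which share an envelope. However, in conventional right-mastoid EEG of mostly older adults, ±90° reversals at this rate increase the average amplitude. Our array might show a different gap, or even a reversed one, but equality cannot be assumed. Modulation at 81.6 Hz gives no detectable gap in conventional recordings, yet would forfeit our registered outcome, so we will retain 40.8 Hz.

Our initial quality criteria will be artifact rejection rate and noise in bins within 2 Hz of the response, omitting the response bin. We will set limits for both from pilot sessions, in which we will also verify that the response rises well above noise.

For every recording, we will compare those two measures across block types and report amplitudes at 34.0, 40.8 and 47.6 Hz. Envelope encoding will be estimated from diotic blocks alone.

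Recordings with acceptable, comparable noise and rejection rates will be retained, whichever block type gives the larger response.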